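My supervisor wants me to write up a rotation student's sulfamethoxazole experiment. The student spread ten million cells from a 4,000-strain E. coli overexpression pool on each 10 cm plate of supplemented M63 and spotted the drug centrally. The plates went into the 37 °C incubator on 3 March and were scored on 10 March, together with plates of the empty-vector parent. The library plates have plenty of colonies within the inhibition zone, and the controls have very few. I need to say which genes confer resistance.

The usual approach is to score once the lawn looks done, at about 48 hours, and its flaw is that the lawn says nothing about growth inside the zone. That wait serves for most drug classes, but sulfonamide-resistant cells can stay partly inhibited and take about a week to show. Had these plates been read on day two, I would distrust any absences and ask for longer incubation.

The dates settle it, however. From 3 March to 10 March is seven days, and the controls had just as long. The slow colonies have had their week, so I can take the scoring as it stands and proceed normally.

1. I will check representation using (cells plated / strains) × (selective band area / plate area). With a band of roughly 200 mm², that is 2,500 × 200 / 7,850, or about 60 cells per strain under selection.

2. I will tabulate library and control counts together. Spontaneous mutation and fading inhibition can both produce colonies on week-old plates, but the sparse controls indicate that this background is small.

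3. I will sequence the inserts from up to about 48 colonies per plate, and call a gene only when two or more separate colonies carry it.

4. I will dilute each candidate 1:500 into the parent and run the assay again, keeping the student's seven-day incubation. Of four colonies taken from inside the zone, three or four should be the candidate for strong confirmation.

In the write-up I will state the strain, medium and endpoint, and list confirmed genes separately from candidates awaiting retesting. I will describe genes that never turned up as undetected under these conditions, since very small effects can be missed. Nothing here calls for repeating the screen or holding up the sequencing, so I will start preparing the colonies today.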